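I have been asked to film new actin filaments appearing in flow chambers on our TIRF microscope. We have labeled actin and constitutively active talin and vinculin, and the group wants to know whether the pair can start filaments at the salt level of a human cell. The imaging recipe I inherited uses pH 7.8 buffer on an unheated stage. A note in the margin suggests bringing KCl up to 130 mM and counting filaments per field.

If I follow that note and see no extra filaments, I will have learned very little. Salt screens electrostatic binding, and in cool, alkaline buffer it can erase this pair's nucleation. Warmth and lower pH favor assembly and can restore it. That chemistry holds on a coverslip too.

So I need three settings at once: 37 °C, pH 7.0 and 100 mM KCl. I'll adjust MOPS buffer while it is warm, heat both stage and objective, and measure the chamber temperature. Actin alone goes first, diluted until its filaments are countable. Then I'll compare it with each protein and the pair at equal times.

I also want a set at 25 mM KCl, pH 7.8 and 20 °C, where an active complex should work. Failure in both sets would point to the preparation or its activation.

If the warm chambers are positive, I'll step toward 150 mM KCl, since activity above 100 mM is unestablished. Profilin greatly reduces this nucleation, so I must include it before saying anything about cells.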